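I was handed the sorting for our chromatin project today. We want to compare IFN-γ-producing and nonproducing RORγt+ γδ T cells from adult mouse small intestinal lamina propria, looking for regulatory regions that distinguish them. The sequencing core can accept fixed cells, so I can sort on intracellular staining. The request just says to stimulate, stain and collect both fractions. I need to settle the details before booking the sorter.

A rushed sort would put capable cells in my negative tube and blur the chromatin comparison. PMA/ionomycin alone would reveal almost none, and IL-12 priming would still miss some, mainly IL-17A/IFN-γ double producers. I'll therefore start with 40 ng/mL mouse IL-23 for 3 hours at 37°C, with secretion unblocked. Then I'll add 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop for 3.5 hours. I'll costain IL-17A to see that double producers appear, and label both fractions with the stimulus that defined them.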